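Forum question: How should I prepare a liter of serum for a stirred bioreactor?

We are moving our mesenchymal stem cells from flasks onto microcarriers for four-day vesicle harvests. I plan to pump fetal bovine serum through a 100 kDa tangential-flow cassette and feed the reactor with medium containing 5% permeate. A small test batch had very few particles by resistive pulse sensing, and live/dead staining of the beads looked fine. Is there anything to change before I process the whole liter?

Best answer: Picking the cleanest serum and confirming viability is common practice, but neither reading tells you whether the cells are multiplying. Like a spin filter, a 100 kDa cassette can hold back most serum protein, growth factors included. Your beads could carry live cells that barely expand and so deliver fewer vesicles. Doubling the permeate to 10% is no dependable fix.

Try polyethylene glycol (PEG) instead. Expect similar particle clearance with something like four times more protein surviving. Your liter needs 250 mL of sterile 50% w/v PEG 6000 to reach 10%. Mix, store at 4°C overnight, and centrifuge the bottles at 1,500 × g for 30 minutes. Pour off and sterile-filter the liquid, then use that at 5%.

The recipe rests on little evidence, so pilot it in a small spinner first. Count cells across all four days against 4% untreated serum, which allows for the added stock. Run cell-free medium through the same equipment and subtract its particles. Up to 0.5% PEG reaches the culture, with unknown effects on vesicles, so test both that blank and PEG alone in any activity assay.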